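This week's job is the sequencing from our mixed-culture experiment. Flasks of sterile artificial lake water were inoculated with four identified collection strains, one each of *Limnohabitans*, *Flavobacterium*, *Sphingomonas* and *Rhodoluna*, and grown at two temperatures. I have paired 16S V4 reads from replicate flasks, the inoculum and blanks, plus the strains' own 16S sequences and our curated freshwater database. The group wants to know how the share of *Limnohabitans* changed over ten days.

Do I need to rebuild the reference alignment to count *Limnohabitans* here? That becomes necessary when a read could belong to any of several close genera. A few misaligned bases can then decide its placement, and a label such as Lhab-A2 may cover both *Limnohabitans* and relatives of *Polaromonas*.

These flasks started sterile and received four known strains, only one of which belongs to the Comamonadaceae. The others are in different classes or phyla and differ at many positions in V4. No small alignment error could confuse them, and the genus of each is already established. Ordinary classification against the database as it stands will do.

1. I'll remove primers, filter by quality, denoise, merge the pairs and discard chimeras.
2. I'll classify the variants with our usual pipeline, keeping the curated alignment fixed.
3. I'll match the abundant variants to the four strain sequences, as I would for any defined community. Where a strain has differing operon copies, I'll pool its variants.
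4. I'll inspect the blanks and any unmatched variants for contamination, and confirm that all four members appear in the inoculum. Any flask with a substantial foreign population gets flagged.
5. For every sample, I'll divide the *Limnohabitans* reads by the total assigned to the four strains.
6. I'll plot that fraction over time at each temperature, using flasks as the replicates and treating successive samples from one flask as repeated measurements.

In the write-up, I'll call these values shares of reads, since operon numbers and amplification efficiency can differ among strains. A rising share also needn't mean more cells, because the other members may have declined. The genus names can go straight into the figure, and I can start the pipeline this afternoon.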